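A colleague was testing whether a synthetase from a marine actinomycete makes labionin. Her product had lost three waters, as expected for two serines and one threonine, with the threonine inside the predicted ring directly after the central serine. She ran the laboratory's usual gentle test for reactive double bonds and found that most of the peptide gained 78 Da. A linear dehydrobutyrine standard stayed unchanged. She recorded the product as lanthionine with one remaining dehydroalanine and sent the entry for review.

The assignment does not follow from these data. It assumes that dehydrobutyrine (Dhb) is as unreactive in the product as in the standard. Labionin formation can strongly activate Dhb at this position, even with a quaternary carbon next door. The probable reason is that the ring distorts it toward the tetrahedral shape of the adduct. Either candidate structure could therefore give one abundant adduct. The entry should wait for the following work.

1. Determine the crosslink in untreated material, since this decides the question. Look for no +57.02 Da shift with iodoacetamide and for suppressed fragmentation across the ring. Then hydrolyze, derivatize and run LC-MS to tell labionin from lanthionine. Intact mass cannot separate the two candidates.
2. Prepare a matched linear control by changing the ring-forming serines and cysteine to alanine, and verify that its threonine still loses water. Leave the threonine itself alone, because mutating it can redirect the enzyme to lanthionine and seem to confirm the mistaken assignment.
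3. Protect or replace any histidine that the enzyme might add to Dhb. That linkage consumes the double bond without altering the mass.
4. Incubate each peptide at about 10 µM with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Record the +78.01 Da adduct after one hour and five hours.
5. Taking ionization to be similar, compute f = adduct/(adduct + unreacted) and compare k = −ln(1 − f)/t between the samples. Activated Dhb may run at around 0.3-0.5 per hour while the control shows nothing. This range has been established for only one scaffold and cannot serve as a structural test.

If the hydrolysate shows labionin and a single adduct builds steadily, the entry should describe a labionin product whose labeling is consistent with activated Dhb.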